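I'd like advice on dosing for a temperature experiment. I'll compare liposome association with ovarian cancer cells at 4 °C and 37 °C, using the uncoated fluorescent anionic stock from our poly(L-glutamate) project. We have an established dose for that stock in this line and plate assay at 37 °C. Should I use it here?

The usual approach is to reuse the established dose, which can fail when a coating has been added. Dense poly(L-glutamate) grafting reduces association around tenfold in at least one ovarian cancer line, and layering it over poly(L-arginine) increases it by a similar factor. New coatings therefore need comparing with bare particles.

Your stock is uncoated, and its dose belongs to these cells and this assay, so there is nothing to compensate for. Keep the incubation times, washes and background controls matched, and use the established dose at both temperatures.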